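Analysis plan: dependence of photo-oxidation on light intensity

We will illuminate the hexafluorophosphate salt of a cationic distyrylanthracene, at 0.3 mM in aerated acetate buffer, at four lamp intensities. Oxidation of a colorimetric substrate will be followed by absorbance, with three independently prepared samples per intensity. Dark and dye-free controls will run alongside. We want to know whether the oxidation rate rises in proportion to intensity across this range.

A hasty reading might blame slow oxidation under the weakest light on unassembled dye, and so discard valid points. That concern belongs to other conditions. The iodide salt at 0.1 mM in 1 M ascorbic acid remains in solution and needs added sodium iodide to make hydrogen. The chloride, bromide and nitrate salts are barely active at 0.3 mM in acetate.

Our samples contain the hexafluorophosphate salt at 0.3 mM in acetate, where it is already aggregated and drives photo-oxidation. No assembly step is needed.

For each sample, we will fit the initial linear part of the absorbance trace. We will subtract the slope of the dye-free control at the same intensity, and then subtract any dark rate attributable to the dye. Corrected rates will be plotted against measured intensity and fitted with a straight line, with the independent preparations supplying the uncertainty. An intercept consistent with zero and no systematic curvature in the residuals will count as proportionality. All four intensities will be run and analysed in the buffer as specified, without extra salt.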